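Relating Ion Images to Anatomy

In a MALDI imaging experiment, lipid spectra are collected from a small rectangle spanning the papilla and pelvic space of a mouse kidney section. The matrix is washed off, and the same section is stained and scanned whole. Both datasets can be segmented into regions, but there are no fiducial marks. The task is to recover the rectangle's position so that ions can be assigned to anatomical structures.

Only one correspondence between these images is known beforehand: a place without tissue in one should lack tissue in the other. Mutual information (MI) ignores this knowledge, even if background is labeled separately. It rewards a lipid cluster for coinciding with blank slide, which draws the search toward windows containing plenty of glass.

Restricted mutual information builds in that one correspondence and leaves the others open. Identify off-tissue spectra from tissue-specific ion intensities before normalization, and identify glass in the stain. Assign both label 0, equalize pixel sizes, and cluster the rest. For each position, obtain MI from the complete joint frequency table. Call its (0,0) entry b, and call the sum of the other entries in row 0 and column 0 m. Maximize

RMI = MI + m·log(1−α) + b·log(1 + αm/b),

using a single base, α = 0.25 initially, and zero for the final term if b = 0. The penalty is soft, so a few masking errors are tolerated.

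The method was developed on infrared data. For MALDI, verify that internal anatomy lines up and that varying α leaves the position unchanged.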